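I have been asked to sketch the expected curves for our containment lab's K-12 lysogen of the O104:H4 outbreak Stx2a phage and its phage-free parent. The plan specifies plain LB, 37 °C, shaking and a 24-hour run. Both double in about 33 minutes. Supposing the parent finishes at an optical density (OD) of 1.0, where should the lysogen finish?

I would be extrapolating across a change of growth phase, in cells with a built-in means of bursting. Such machinery can cost almost nothing while idle and then remove much of a population once activated. Here it belongs to the prophage, so drawing two equal plateaus could overestimate the lysogen severalfold, and make any shortfall look metabolic.

The timing and size have to come from what is known of this phage. Its lysogens can peak near the onset of stationary phase and then crash, probably through spontaneous induction. I couldn't assume that for 933W, whose lysogens can release no detectable phage uninduced.

I will draw overlapping rises, with the lysogen then declining to about 0.1-0.3, and check this against a complete pilot curve. Before blaming metabolism in any medium, I will also compare phage-to-chromosome ratios by qPCR in the exponential starter and final whole culture. Induction should show as a large increase.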